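Casamino acids, a protein digest used to enrich bacterial media, can also deliver iron through an unidentified carrier. Bacteria given no test carrier then grow well anyway, and a useful compound appears to offer them little benefit.

Similarly, a shortened DNA-unwinding enzyme can work without added ATP even after overnight dialysis. It seems to need no fuel, but probably brings bound nucleotide through the preparation, although the full-length protein does not. In each case, an ingredient chosen for one purpose seems to provide the very thing being withheld.

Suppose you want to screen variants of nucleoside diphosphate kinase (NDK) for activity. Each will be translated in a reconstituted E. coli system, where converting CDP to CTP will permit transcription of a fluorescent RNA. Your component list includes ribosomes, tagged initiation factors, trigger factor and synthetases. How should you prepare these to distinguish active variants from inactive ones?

The screen assumes that an activity has only one source. A second source would lift the baseline and shrink the apparent contribution of the first.

| Case | Input tested | Other source |
|---|---|---|
| Bacteria | Iron carrier | Protein digest |
| Unwinding | ATP | Probably the enzyme preparation |
| Screen | Translated NDK | Host NDK in components |

Inactive variants would thus give fluorescence and pass as functional. Further dialysis, useful against bound nucleotide, won't remove a contaminating protein. The digest offers the better model, because you can do without the worst ingredient.

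Here that is trigger factor, a nonessential chaperone whose NDK activity can outlast stringent repurification. Omit it and purified NDK. Run the other tagged proteins over two successive affinity columns, starting with high-salt, nonionic detergent washes. Wash ribosomes twice with 0.33 M KCl and 1% Triton X-100, then exchange into low-salt buffer. Allow for reduced translation, and confirm that wild-type NDK mRNA raises the signal before screening.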